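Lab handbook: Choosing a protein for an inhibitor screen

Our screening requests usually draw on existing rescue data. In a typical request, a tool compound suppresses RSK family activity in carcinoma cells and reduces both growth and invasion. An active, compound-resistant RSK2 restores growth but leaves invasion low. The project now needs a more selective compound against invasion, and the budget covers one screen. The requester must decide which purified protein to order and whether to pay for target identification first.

Rescue with one isoform leaves its inhibited relatives switched off, along with any outputs that depend on them. Dropping RSK on these data could therefore discard the right screening target.

1. Establish which RSKs are expressed and inhibited, because each remains a candidate.
2. Test two distinct pan-RSK inhibitors, because matching effects on invasion make an unrelated target less likely.
3. If the compound acts through a receptor or shared regulator, deplete each during treatment. A weaker response places invasion downstream, though it does not single out RSK.
4. Before ordering anything, knock down each RSK separately, check that the others persist, and assay growth alongside invasion. This step chooses the protein, since growth may need RSK2 while invasion needs a relative. Combine ineffective knockdowns, because redundancy would call for an inhibitor covering several isoforms.
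5. Attempt rescue with an active, resistant version of the candidate, because knockdown alone does not explain the compound's effect.

Screen the isoform these tests support. Fund target identification if verified pan-RSK inhibition spares invasion or restoring all relevant isoforms fails.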